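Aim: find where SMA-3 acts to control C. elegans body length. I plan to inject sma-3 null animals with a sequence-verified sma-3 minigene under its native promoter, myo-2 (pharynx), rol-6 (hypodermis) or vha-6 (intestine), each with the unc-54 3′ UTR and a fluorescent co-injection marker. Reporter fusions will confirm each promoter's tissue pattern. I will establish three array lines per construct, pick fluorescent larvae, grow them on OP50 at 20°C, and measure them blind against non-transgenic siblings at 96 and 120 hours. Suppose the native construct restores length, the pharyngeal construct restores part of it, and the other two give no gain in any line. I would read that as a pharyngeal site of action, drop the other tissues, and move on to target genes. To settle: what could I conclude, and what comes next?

Rescue by the native construct would tell me that the minigene and its 3′ UTR can work. Non-transgenic siblings control for background, three lines make a single faulty array an unlikely explanation, and two adult time points reduce the chance of mistaking delayed growth for short length. I would therefore take the partial rescue seriously, although it leaves some of the missing length unexplained.

The harder question is whether the negative constructs gave their tissues a fair test. The vha-6 promoter drives sustained intestinal expression, so that result is reasonably informative. However, rol-6 encodes a cuticle collagen, and its promoter fires in pulses tied to larval moults before largely shutting down in adults. SMA-3 must be present whenever the cell needs to relay the growth signal, and your measurements at 96 and 120 hours include considerable adult growth. This construct could supply the right tissue at the wrong times or in insufficient amounts, although rescue results with collagen promoters differ between labs. All three lines would share that weakness, and a stable reporter could show a convincing hypodermal pattern long after SMA-3 had disappeared.

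That matters because the hypodermis secretes the cuticle and grows with the body, making it a strong candidate for controlling length. Pharyngeal rescue does not exclude it. The pharynx might contribute through feeding or a secreted signal, or multicopy myo-2 arrays might leak a little SMA-3 into the hypodermis. Your reporters argue against gross leakage, although they are separate constructs.

I would conclude only that myo-2-driven SMA-3 can partly restore length, and I am quite confident that dropping the hypodermis risks discarding the main site of action. Before pursuing targets, I would repeat the hypodermal rescue with a promoter active through larval and adult life, such as vha-7. I would also use a functional tagged SMA-3 in that comparison, alongside the native and pharyngeal constructs, to see where and when the protein is actually present. Those results should decide which tissue you search for target genes.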